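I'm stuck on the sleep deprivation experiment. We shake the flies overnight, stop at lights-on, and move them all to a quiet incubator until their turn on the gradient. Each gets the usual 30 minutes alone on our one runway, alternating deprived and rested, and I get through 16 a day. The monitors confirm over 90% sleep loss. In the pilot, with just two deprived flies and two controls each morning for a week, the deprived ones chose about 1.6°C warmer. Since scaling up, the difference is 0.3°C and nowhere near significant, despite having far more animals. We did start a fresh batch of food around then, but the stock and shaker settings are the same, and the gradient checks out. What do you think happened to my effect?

Most likely, your deprived flies are sleeping off the effect in the quiet incubator. The pilot finished within about two hours of lights-on, whereas sixteen runs take eight, leaving plenty of time for recovery sleep. Shorter trials would cut that queue, since a lone fly settles in about three minutes.

1. Plot the deprived versus rested difference against waiting time. An effect in the first four slots that then fades would support this.
2. Take one reading at three minutes, so all 16 finish in about 80 minutes with handling. Timing may differ on your runway or in tired flies, so first compare 3, 10 and 20 minutes in a dozen flies per group.
3. Balance which group goes first. Two hours of sleep can erase the effect, so ideally keep shaking each fly until its turn, with time-matched controls, though deprivation length will then vary. If you need long trials, return to four flies each morning or add parallel lanes.
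4. If even the early slots show nothing, repeat the pilot schedule, comparing food batches if you can. Food is less likely, and a pilot of 14 per group may also have overestimated the effect, so plan for about 30.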